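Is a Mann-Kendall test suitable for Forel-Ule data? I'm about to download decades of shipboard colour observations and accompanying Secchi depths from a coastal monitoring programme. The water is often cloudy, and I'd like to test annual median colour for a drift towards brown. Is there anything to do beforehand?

Count how many turbid samples (Secchi depth 2 m or less) reach class 12 each year, once off-scale values are gone. Older records can miss classes 12-21 for years despite plenty of turbid water. Possibly the Ule half of the kit saw little use, or possibly the water was greener. Mann-Kendall cannot tell those apart.

If you see that gap, note when high classes become routine and look for equipment records. Without confirmation of the sets used, run your test both including and excluding the whole gap, report both, and call browning across it unresolved.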